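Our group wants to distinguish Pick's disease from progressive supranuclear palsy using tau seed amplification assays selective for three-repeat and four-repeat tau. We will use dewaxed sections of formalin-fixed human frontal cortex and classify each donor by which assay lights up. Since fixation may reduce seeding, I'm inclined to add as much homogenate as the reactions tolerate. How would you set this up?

A curve rises when substrate aggregates, whether the trigger is the donor's seeds, stray seeds or spontaneous nucleation. Tolerating a heavy load therefore doesn't establish specificity. In one prion RT-QuIC assay of embedded human brain, cases still amplify at 10⁻² to 10⁻³ tissue, and some negatives do as well. That is a reason to check both tau assays.

Deal with possible carry-over before adjusting concentration. Trim each block's face with a new blade, then change to another for collection. Recut doubtful samples that way, since any contamination would remain in the original homogenate.

For each substrate, titrate confirmed cases and dozens of tau-negative blocks from 10⁻² to 10⁻⁸, matching their processing, including formic acid exposure. Consider 10⁻⁴ first, but include weak positives, because that dilution sacrifices some prion cases. If clean negatives stay flat with more tissue and weak positives amplify, you may be able to load more.

Confirm each assay's best-separating dilution and threshold on independent controls, then classify your donors using those settings alone.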